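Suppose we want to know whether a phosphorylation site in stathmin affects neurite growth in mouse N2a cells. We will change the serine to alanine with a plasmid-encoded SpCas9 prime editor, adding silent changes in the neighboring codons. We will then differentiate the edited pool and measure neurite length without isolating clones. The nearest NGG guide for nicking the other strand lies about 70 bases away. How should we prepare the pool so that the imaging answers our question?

A guide 70 bases away cannot distinguish edited from unedited DNA. It nicks both, which risks extra indels.

The pool will contain alanine alleles, unchanged alleles and indels. Unchanged alleles dilute the effect on neurites, while indels can remove stathmin and produce an effect of their own. We therefore need the largest alanine fraction available beneath a strict indel ceiling.

That suggests a PE3b guide, whose spacer matches the edited sequence. Because it must overlap the changes, its possible positions are few, and requiring NGG may eliminate them all. NAG supplies more. At one mouse cell line site at least, with plasmids and silent changes, an NAG PE3b guide gives somewhat more editing than no second nick, with very few indels. We should therefore search both PAMs and find out whether stathmin behaves likewise.

Run the NAG candidate, the best NGG guide and a non-targeting guide in triplicate, with identical editor, pegRNA and total guide amounts. Sequence them beside untreated cells, discard conditions above the ceiling, and differentiate the remaining pool with the most alanine alleles.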